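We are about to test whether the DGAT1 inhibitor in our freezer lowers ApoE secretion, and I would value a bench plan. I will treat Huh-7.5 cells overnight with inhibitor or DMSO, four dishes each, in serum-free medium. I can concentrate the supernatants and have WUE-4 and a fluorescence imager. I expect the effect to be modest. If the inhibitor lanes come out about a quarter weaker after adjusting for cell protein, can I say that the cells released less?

The customary analysis divides inhibitor signal by DMSO signal, which assumes that a given amount of ApoE looks equally bright in both. With WUE-4 and Huh-7.5 ApoE, brightness also depends on sialic acid, which lowers the signal even after SDS-PAGE. These cells sialylate their secreted ApoE without any drug, and treatments can change how much. Neither a shared membrane nor normalizing to cell protein corrects an unequal bias, so weaker lanes alone would not settle your question.

Whether the bias is large enough to overturn a result like yours is not established. The following plan removes the sialic acid and shows whether it mattered.

1. Harvest all eight supernatants, concentrate them by the same factor, and measure cell protein for each dish.
2. Make two equal aliquots from each concentrate. Put neuraminidase in one and the same volume of buffer in the other. This is the essential step, and the DMSO samples must go through it too.
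3. Leave both sets for one hour at 37°C, and only then denature them for the gel.
4. Blot the digests and mocks together with WUE-4, keeping the imager below saturation.
5. Inspect the pattern before measuring anything. The enzyme should have converted the upper ApoE bands to a faster band. If they persist, get the digest working first.
6. Add together all ApoE bands in each lane and normalize to that dish's cell protein.
7. Work out the inhibitor-to-DMSO ratio for each set, and compare the gap between the two ratios with the scatter of your replicates.

A decrease that persists after digestion supports reduced secretion. One that appears in the mocks but vanishes in the digests points to a difference in sialylation. Let the neuraminidase lanes decide what you claim about the inhibitor.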